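A quick look at a blot can make a successful knockout seem incomplete. In gene-edited malaria parasites, the editing enzyme Cas9 may linger, carrying the same antibody tag as the target protein. A smaller band, probably a Cas9 fragment, can then sit where the target used to be and be scored as leftover target.

Whenever position is the only evidence of identity, anything arriving at that position is credited to the molecule we had in mind.

**Exercise**

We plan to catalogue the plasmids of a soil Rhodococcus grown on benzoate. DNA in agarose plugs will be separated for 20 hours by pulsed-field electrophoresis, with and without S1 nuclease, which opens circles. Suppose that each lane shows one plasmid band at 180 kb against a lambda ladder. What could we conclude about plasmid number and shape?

**Solution**

The count would rest on position alone, which merges molecules of similar length. Here a linear plasmid corresponds to the target protein, and an opened circle to the stray band. A large circle can stay in the untreated well, then land on the linear plasmid after S1. Two plasmids would be catalogued as one. Nor is linearity proved, since some circles band without S1.

Matching bands therefore establish only "at least one plasmid of about 180 kb, possibly linear".

To go further, sequence the genome and design a unique probe for each candidate replicon. Blot both lanes, including the wells. A retained circle's signal will move from well to band after S1. Then test the apparently linear plasmid with an enzyme that cuts it once, far from its putative ends. A circle gives one full-length fragment, whereas a linear plasmid gives two shorter ones.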